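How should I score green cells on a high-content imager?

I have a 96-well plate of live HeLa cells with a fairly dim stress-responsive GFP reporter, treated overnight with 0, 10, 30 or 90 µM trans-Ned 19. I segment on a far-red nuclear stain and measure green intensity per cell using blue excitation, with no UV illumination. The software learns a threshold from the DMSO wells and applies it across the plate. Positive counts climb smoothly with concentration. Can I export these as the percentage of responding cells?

Check the threshold first. Trans-Ned 19 is fluorescent, and avoiding UV does not guarantee a clean green channel. Cells holding more compound may pass a DMSO threshold without making any GFP, and the resulting curve can be both smooth and repeatable. Dim reporters are especially exposed. The evidence is from flow cytometry in a single lab, so test your own optics.

1. Repeat the plate with parental HeLa cells lacking GFP beside the reporters at 0, 10, 30 and 90 µM.
2. Keep incubation, washes, staining, exposure and segmentation identical.
3. At each concentration, take the 99.5th percentile of parental per-cell intensity as the threshold.
4. Score reporter wells only against the threshold for their own concentration.

Also score the treated parental wells against the DMSO threshold. If their positive rate climbs as much as your reporter curve, the compound could account for the whole response. If their intensities stay put, a plate-wide threshold is fine. Should you export brightness too, subtract the corresponding parental median in linear units.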